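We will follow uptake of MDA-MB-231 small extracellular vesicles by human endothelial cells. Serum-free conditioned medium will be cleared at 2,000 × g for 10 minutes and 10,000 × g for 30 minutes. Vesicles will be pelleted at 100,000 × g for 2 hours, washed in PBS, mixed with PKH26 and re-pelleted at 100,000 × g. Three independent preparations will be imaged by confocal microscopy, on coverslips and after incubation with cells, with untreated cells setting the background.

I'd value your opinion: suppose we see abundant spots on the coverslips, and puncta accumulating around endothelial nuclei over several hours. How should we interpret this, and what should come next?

PKH26 is a lipophilic dye that forms aggregates in aqueous solution, especially in the presence of salt. These particles overlap small vesicles in size and pellet at 100,000 × g, so the final spin will collect them too. They appear as spots on coverslips and can be endocytosed into perinuclear endosomes and lysosomes. Dye alone could therefore produce both observations. Untreated cells only measure autofluorescence, and three preparations would each reproduce the artefact.

Next, take dye without vesicles through identical labelling, centrifugation and imaging, alongside similarly processed unconditioned medium. Separate labelled vesicles from aggregates on a density gradient, and check that fluorescence follows CD63 or CD9. Confirm uptake with an independent label, such as CD63-GFP expressed in the donors, using z-stacks to establish that the puncta are inside cells.

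As designed, the experiment would show that endothelial cells accumulate PKH26-containing material. Vesicle uptake is plausible, but it cannot be claimed until the signal clearly exceeds the dye-only control and tracks a vesicle marker.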